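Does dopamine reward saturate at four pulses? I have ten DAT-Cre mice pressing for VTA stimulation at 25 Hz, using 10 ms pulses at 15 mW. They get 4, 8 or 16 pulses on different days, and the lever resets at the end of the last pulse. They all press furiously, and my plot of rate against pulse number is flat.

Your lever resets at the last pulse, so that plateau may just be maximum paw speed. Insert a 1 s lockout there and compare presses again, including unrewarded ones. Expect sixteen pulses to hold up, eight to slip and four to approach floor.

Setups differ, so bracket the wait yourself. Three seconds can depress mouse pressing for every train, whereas rats can work through 20 s intervals. You could also pilot 5–10 presses per train. Large requirements can kill responding, but these can distinguish 20 from 50 Hz in rats, which leaves pulse number an open question.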